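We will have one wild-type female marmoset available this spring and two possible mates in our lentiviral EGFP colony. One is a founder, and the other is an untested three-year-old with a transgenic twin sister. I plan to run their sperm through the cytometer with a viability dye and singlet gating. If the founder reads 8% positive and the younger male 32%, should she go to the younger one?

The transgenic twin is what catches my eye. A male with such a littermate can reach about a third fluorescent sperm without being a carrier, despite your gating, whereas a founder at 8% can transmit. Test both males by PCR on sperm DNA, alongside host-gene, wild-type and diluted carrier controls. Also grow skin fibroblasts, freeze and thaw them, and reculture for at least 5 days before PCR. His sister's cells could make blood or untreated skin positive. Give the female to a male whose sperm and treated fibroblasts both contain the transgene.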